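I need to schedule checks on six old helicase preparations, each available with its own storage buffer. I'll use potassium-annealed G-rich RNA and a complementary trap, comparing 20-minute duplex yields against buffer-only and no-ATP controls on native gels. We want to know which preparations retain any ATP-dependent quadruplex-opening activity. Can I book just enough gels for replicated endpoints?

Differing glycerol contents would be the usual worry, but each preparation gets its own buffer control.

I do notice that my product can have more than one origin, which would inflate any claim about a single one. Intermolecular quadruplexes can provide all the duplex while the intramolecular form stays folded. To measure that form's unfolding, I'd have to follow the loss of its own band as a fraction of the whole lane.

But the mistake requires attributing the product to a particular fold, and my question makes no such attribution. Even if every captured strand comes from an intermolecular quadruplex, ATP-dependent opening still counts.

I'll book the endpoint gels, measure duplex as usual, and record a preparation as active if it reproducibly exceeds both controls.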